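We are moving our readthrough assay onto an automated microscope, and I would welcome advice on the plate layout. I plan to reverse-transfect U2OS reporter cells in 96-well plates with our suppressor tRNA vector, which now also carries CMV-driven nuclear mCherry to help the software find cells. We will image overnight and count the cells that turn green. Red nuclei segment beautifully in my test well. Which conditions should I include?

Put nuclear mCherry on its own plasmid and co-transfect it. Beside a Pol III tRNA gene, a strong Pol II cassette can leave severalfold fewer cells with readthrough, whether the genes run in tandem or converge. Your images could still show plentiful red nuclei and normally bright green cells. Lay out tRNA-only, combined and co-transfected wells at matched copy numbers with promoterless filler. Use a nuclear counterstain to score the green percentage among all live cells, separately from intensity. Evidence across cell lines is lacking, so let these wells confirm your choice.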